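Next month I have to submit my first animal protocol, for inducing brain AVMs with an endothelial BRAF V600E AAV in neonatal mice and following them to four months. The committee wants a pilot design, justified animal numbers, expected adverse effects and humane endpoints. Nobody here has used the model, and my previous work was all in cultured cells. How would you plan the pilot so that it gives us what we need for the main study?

I'd run a dose-finding pilot, since early deaths are your main risk. Start far below gene-delivery doses, because a few lesions need only rare transduction events. With Cre-dependent PHP.V1-KRAS at P5, about 3e7 vector genomes allows adult survival, while 1e9 seeds dozens of lesions. Your BRAF vector may differ, so try 1e7, 1e8 and 1e9 per pup, plus control vector at the top dose, starting low and randomizing within litters. Request permission for intermediate doses, and escalation to 2.5e10 if nothing forms.

Request eight per group, plus dams and training pups, justified as estimating lesion counts, penetrance, survival and variability for powering the main study. Survey whole brains from three per group at four to six weeks and follow five to four months. Choose the lowest dose giving reliable lesions, and allow for deaths and lesion-free mice in your main study numbers.

List hemorrhage, seizures, hydrocephalus, poor growth, maternal rejection and sudden death. Check daily, weighing pups daily and adults twice weekly. Euthanize for prolonged or repeated seizures, paralysis, head doming, inability to feed, 15% weight loss or persistently faltering growth.

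Have your vet arrange injection training with dye first, because missed injections mimic low penetrance.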